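A score that rises with an incidental trait flatters whichever group has more of it. Programs that predict protein interactions are often ranked by the accuracy of their top guesses. Proteins bind themselves far more often than they bind a random partner, so a program favouring self-pairs scores well while finding few new partners.

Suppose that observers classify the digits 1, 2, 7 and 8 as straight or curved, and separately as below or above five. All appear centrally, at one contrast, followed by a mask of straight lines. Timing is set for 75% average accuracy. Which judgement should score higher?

Here too, one contestant may have access to easy guesses.

| Proteins | Digits |
|---|---|
| Competing programs | Competing judgements |
| Self-pairs bind more often than other pairs | Unseen digits may usually be straight |
| Apparent skill at finding partners | Apparently faster shape processing |

If the lines hide 1 and 7 best, shape will probably win, because answering "straight" after seeing nothing pays off. Magnitude splits those digits and gains nothing.

Identical stimuli therefore don't make judgements comparable. Self-pairs can be struck from a list, but unseen trials aren't labelled, so act beforehand. Run a present/absent pilot with half the trials blank, and calculate detection sensitivity, d′, for each observer and digit at intermediate mask delays. Adjust individual contrasts until detection is similar, retest, and keep those settings for both judgements.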